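Whatever travels with a specimen is liable to be recorded as part of it, unless the measurement can separate the two. Take neuromelanin, a poorly soluble brain pigment. Its first NMR extract shows prominent peaks from loosely associated compounds, which fade on repeated extraction. A solvent blank misses them, because they arrive with the pigment itself.

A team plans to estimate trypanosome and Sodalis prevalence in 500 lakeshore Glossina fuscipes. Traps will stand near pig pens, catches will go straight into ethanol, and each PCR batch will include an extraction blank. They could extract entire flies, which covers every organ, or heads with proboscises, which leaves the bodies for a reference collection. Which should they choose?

An all-inclusive extract cannot show which of its contents were only in transit, so it overstates what belongs.

| Role | Pigment | Tsetse |
|---|---|---|
| Wanted | True constituents | Infecting parasites |
| Carried along | Trace compounds | Swallowed parasites |
| Uninformative control | Solvent blank | Extraction blank |
| Separation | Repeated extraction | Cutting |

Entire flies would exaggerate trypanosome prevalence. The last row differs because the unwanted material is enclosed in the gut.

Choose heads with proboscises. On preliminary evidence, trypanosome DNA from a meal is detectable there for only 24 hours, compared with up to eight days in abdomens. The analogy can't tell you whether heads contain the targets, but they do yield Sodalis, T. vivax, T. congolense and T. brucei, the last well beyond dissection rates. Use a fresh blade per fly, elute in about 60 µL, and run ITS1 and Sodalis haemolysin PCRs on that one extract, checking Sodalis negatives by qPCR because G. fuscipes can carry it at densities that conventional PCR misses.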